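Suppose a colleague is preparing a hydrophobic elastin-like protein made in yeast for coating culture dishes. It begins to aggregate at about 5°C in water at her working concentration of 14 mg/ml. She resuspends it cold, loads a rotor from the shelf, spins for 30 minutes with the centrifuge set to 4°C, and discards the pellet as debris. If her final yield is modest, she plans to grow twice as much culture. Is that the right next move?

She should first cut the cold spin to 2 minutes at 4°C and 17,000 g, use a pre-chilled rotor and save the pellet. Her routine cannot distinguish poor expression from product thrown away with the debris.

These proteins aggregate over a range of temperatures. One that starts near 4°C can remain mostly in the supernatant while losing more as the spin continues. That is known for His-tagged ELP[V2Y-45] from inclusion bodies, where half an hour can cost about a third and the short spin halves the loss. For her yeast product it is a risk to check. Sample warming may account for much of the rise with time, which makes the unchilled rotor worth correcting too.

She should spin matched aliquots for 2 and 30 minutes, take their temperatures, and run volume-matched pellets and supernatants on a gel. Warmed samples call for better cooling, and the gel will show whether the brief run sacrifices purity. If the 30-minute pellet holds negligible product, she can keep that time. Otherwise, she should adopt the shortest spin that is clean enough before growing more yeast.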